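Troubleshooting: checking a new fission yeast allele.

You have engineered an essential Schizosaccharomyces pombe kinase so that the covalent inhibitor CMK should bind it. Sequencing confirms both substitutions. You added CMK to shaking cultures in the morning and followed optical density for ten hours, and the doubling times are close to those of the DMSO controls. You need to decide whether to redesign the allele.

Retest the strain on agar containing about 10 µM CMK before changing anything. Add 10 mM stock at 1:1,000 to cooled molten agar, and make control plates with 0.1% DMSO. Spot threefold dilutions of density-matched mutant and parent, going down to separate colonies. Incubate at 30°C until the controls form clear colonies. Keep the allele if the mutant grows much worse on CMK than on DMSO while the parent is unaffected.

A ten-hour curve can miss real inhibition. In budding yeast given one dose in liquid, kinase activity can start returning within about one cell cycle, so the fit mostly describes recovering cells. Plates can block growth for days, probably because a few cells share a large supply of drug.

For liquid work, blot a substrate before and 15 minutes after adding 20 µM CMK. For longer treatments, try redosing every 20–30 minutes and verify by blot.

This advice rests on a few budding yeast kinases, and results differ between labs. Compare both formats in S. pombe, and titrate CMK if the plates are ambiguous.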